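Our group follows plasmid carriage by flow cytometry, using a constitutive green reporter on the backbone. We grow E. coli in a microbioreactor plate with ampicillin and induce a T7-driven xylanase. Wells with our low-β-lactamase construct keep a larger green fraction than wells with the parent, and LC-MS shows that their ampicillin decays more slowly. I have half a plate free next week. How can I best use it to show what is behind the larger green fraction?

A carrier fraction records the outcome of competition between cells with and without the plasmid, whatever instrument counts them. Your construct could shift that competition by preserving ampicillin or by making carriage cheaper. Even a tight correlation with drug lifetime fits both explanations.

Fill the spare wells with both constructs, with and without ampicillin, each with and without inducer. Read them at induction, every few hours, and overnight. Calculate retention as green cells divided by all cells. Check a few samples by plating, since reporter protein can linger after plasmid loss.

The deciding quantity is new retention minus parent retention in the induced, drug-free wells. If it matches the difference in ampicillin, longer selection is not responsible. If it is clearly smaller, selection plays a part. Use your LC-MS time points directly to see when the drug falls below the host's minimum inhibitory concentration.

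For now, treat reduced marker burden as the leading hypothesis and slower decay as a separate observation. Even matching differences would leave burden an inference, because they only exclude selection.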